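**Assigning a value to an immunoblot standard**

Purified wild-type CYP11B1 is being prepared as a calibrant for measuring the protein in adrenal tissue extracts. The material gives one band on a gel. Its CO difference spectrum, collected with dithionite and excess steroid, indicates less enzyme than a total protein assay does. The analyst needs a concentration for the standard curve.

**Likely cause:** Some CYP11B1 resists dithionite even at substrate saturation and therefore escapes CO detection.

**Remedy:** Substitute 5 mM Cymal-5 for steroid and repeat. Accept the 450-minus-490 nm difference (91 mM⁻¹ cm⁻¹) only when absolute spectra show conversion to 448 nm with no residual 392 or 420 nm band. Otherwise, omit dithionite, shift the ferric enzyme fully to high spin with 400 µM 11-deoxycorticosterone, and apply ε393 = 96 mM⁻¹ cm⁻¹.

**Limit:** Both measurements miss heme-free protein, which antibodies can detect, so investigate any remaining gap.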